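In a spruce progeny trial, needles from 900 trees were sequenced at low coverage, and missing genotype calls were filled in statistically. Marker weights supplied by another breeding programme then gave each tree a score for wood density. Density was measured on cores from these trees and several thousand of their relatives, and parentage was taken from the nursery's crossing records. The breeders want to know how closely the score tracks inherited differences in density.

With perfect genotypes and parentage, the score would equal g, an additive value following the pedigree. Miscalled genotypes and mislabelled crosses add a remainder, so score = g + e, with heritability h² = var(g)/[var(g) + var(e)].

For density's breeding value a, accuracy is r = cov(a,g)/√[var(a) × var(g)]. Assuming no residual pushes independent noise into var(g), giving roughly r√h². Wrong parentage can also correlate e with density's residual, and omitting a positive covariance should inflate r.

Therefore, fit score and density by bivariate pedigree REML, estimating both residual variances and their covariance. Check these theoretical biases by comparing a constrained fit.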